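A marker is known to be exclusive only among the things it was tested against. Elsewhere, it may collect strangers.

The biosensor KB1691, for example, is treated as a reporter of the signalling protein Gs. It also responds when Gq/11 proteins are activated, so a receptor that drives both appears to produce too much Gs activity until an inhibitor removes the other component.

Similarly, the usual antibody panel for dendritic cells works in mouse small intestine, but in colon it includes macrophages with a similar surface. The count is inflated unless two further markers, CD14 and CD26, sort out the mixture.

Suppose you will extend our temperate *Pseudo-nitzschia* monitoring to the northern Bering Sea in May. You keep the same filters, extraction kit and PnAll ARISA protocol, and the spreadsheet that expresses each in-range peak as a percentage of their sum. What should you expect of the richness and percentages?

The selection rule stays fixed while the community changes, which gives newcomers a way into the count. Going north is like moving from small intestine to colon, with polar diatoms entering as the macrophages do. Expect richness to be too high and true percentages too low wherever they amplify.

Farther north, in the Chukchi and Beaufort seas, PnAll commonly amplifies *Fragilariopsis oceanica* at 190 bp, though whether it appears in your Bering Sea samples needs checking. If it supplies half the signal, every true percentage is halved. Unidentified peaks may be other polar genera, so proceed as follows.

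1. Calibrate sizes against sequenced products, keeping 1 bp resolution.
2. Label each peak as confirmed target, *F. oceanica* or unassigned.
3. Use only confirmed targets for richness and the denominator.
4. Report the others separately, and sequence unassigned peaks that could change your conclusions.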